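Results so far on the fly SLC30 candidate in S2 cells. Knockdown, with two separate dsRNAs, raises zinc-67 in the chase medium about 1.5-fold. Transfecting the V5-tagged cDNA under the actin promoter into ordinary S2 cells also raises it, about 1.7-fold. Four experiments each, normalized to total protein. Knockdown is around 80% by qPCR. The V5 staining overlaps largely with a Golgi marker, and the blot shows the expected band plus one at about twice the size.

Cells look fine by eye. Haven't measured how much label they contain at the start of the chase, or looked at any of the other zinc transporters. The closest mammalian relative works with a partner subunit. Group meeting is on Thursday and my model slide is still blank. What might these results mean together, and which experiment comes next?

Too little and too much of a Golgi transporter can both raise efflux, by different routes. That's my best bet, though untested for your protein. I'd rank the explanations this way:

1. The effects have different mechanisms. Knockdown diverts zinc to another exporter, while some overexpressed protein reaches the plasma membrane and exports zinc directly. Bright Golgi staining doesn't exclude this. Extra transporter could also increase secretion through the Golgi. Check ZnT63C and MtnB by qPCR on your existing cDNA.
2. The cells load differently. More starting label would raise zinc-67 in the medium without any change in the efflux rate constant.
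3. Overexpression is dominant negative. Excess subunit, or the tag, could disrupt functional complexes. The upper band fits a homodimer, but could be aggregation, so rerun it after heating at 37°C instead of boiling.

First, repeat the chase, measuring cellular label at time zero after an EDTA wash, then cells and medium at roughly 15, 30 and 60 minutes. Include control dsRNA, empty vector and an unrelated solute to check leakage. If the fraction released is unchanged, loading explains the result.

If the difference survives, look for faint surface V5 against a plasma membrane marker, imaging weak and strong expressors at identical settings. Then titrate tagged and untagged cDNA, with and without any plausible fly partner, and include a transport-dead mutant. Surface signal with efflux that requires active transporter favors direct export. Reversal by the partner supports subunit imbalance, an effect confined to V5 implicates the tag, and a further rise with the partner favors real transport.

For Thursday, draw Golgi uptake and surface export competing for cytosolic zinc, add a possible surface pool of your overexpressed protein, and label it a working model.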